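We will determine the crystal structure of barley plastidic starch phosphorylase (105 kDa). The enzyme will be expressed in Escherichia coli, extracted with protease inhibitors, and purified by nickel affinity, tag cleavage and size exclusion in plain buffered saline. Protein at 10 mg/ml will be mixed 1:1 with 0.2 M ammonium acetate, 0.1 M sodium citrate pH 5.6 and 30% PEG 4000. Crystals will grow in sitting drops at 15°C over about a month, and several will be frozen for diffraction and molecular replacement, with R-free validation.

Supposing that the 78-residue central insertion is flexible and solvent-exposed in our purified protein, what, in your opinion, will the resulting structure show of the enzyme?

Your flexible insertion is unlikely to give interpretable density even if it stays intact, but I would also question whether it will survive. An exposed 78-residue loop is an excellent protease substrate. Your inhibitors are removed during purification, and traces of bacterial or tag-cleaving protease then have a month at 15°C to act. Even slow cutting could affect most molecules over that period, and trimmed protein may crystallize preferentially.

Would cleavage destroy the fold? Probably not, because the regions on either side pack together extensively and should remain associated. That also makes the damage easy to miss: nicked enzyme can look normal by size exclusion, solve by molecular replacement and give a good R-free.

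I therefore expect a typical phosphorylase dimer with a well-defined catalytic core and pyridoxal phosphate site, but a gap covering most or all of the insertion. Quite likely, the crystals will contain associated N- and C-terminal fragments with the loop cut or partly removed. The map alone will not distinguish that from disorder. Before calling the structure full-length, run washed, dissolved crystals on SDS-PAGE beside fresh protein, looking for bands of roughly 45–55 kDa replacing the 105 kDa band, and map any cuts by mass spectrometry.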